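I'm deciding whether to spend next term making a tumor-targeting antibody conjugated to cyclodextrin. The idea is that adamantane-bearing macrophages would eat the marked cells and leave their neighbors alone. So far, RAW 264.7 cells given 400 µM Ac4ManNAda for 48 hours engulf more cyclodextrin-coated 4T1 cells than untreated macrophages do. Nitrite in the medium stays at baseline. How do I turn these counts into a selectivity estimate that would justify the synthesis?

You first need to know how readily labeled macrophages eat uncoated cells. Adamantane activates RAW 264.7 cells on its own, so some of your gain could extend to bystanders. Baseline nitrite does not rule this out. Expect higher CD11b, with CD86 and F-actin near lipopolysaccharide (LPS) levels, and no nitric oxide.

Start by checking labeling alongside growth. If MTT drops by around a third, repeat it with matched cell numbers and a death stain, since the cells may just be dividing more slowly.

Next, take the reagent apart in cultures with no cyclodextrin. Run vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid up to 800 µM, ManNAc at 2 mM to offset poor uptake, and Ac4ManNAc at 400 µM. Benchmark against 24 hours of 100 ng/mL LPS. Express CD11b, CD80, CD86 and CD206 as treated over vehicle fluorescence. If free tags partly mimic labeling and the sugars do not, suspect the cage. Add phalloidin flow cytometry and keep the Griess assay, because neither shape nor CD86 alone establishes an M1 state.

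Then comes the decisive experiment. Split one labeled batch among uncoated, coated, and amantadine-preblocked coated 4T1 cells. Coated minus uncoated uptake estimates recognition, and their ratio gives a first measure of selectivity. Blocking should erase much of the gap, though perhaps not all, because it is reversible.

Finally, subtract unlabeled from labeled macrophage uptake of uncoated cells to estimate activation. See whether pretreatment with increasing amantadine also raises uptake. Resting the cells overnight is no dependable fix, as some marker changes last at least two days after washout.

Make the conjugate if recognition is substantial and blockable and uncoated uptake is acceptably low. The evidence for this activation is thin and its mechanism unknown, so test your stock for endotoxin and repeat the controls before moving to primary macrophages.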